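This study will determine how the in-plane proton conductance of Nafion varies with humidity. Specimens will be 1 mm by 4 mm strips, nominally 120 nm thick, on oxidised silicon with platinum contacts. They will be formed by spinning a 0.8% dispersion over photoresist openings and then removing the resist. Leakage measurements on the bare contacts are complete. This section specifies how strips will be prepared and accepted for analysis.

Strips will be cast in resist 15–20 µm deep, to help each dry in isolation. A tenfold margin over the finished film will not be presumed adequate, because wet thickness is approximately dry thickness divided by solids volume fraction: 120 nm / 0.003, or 40 µm. Shallow walls could remain submerged, allowing a connected film that tears at liftoff.

Because support comes from a single laboratory and the minimum workable depth is unknown, we will first check a coupon. Only intact, unbridged strips will be analysed, each using its own measured thickness.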